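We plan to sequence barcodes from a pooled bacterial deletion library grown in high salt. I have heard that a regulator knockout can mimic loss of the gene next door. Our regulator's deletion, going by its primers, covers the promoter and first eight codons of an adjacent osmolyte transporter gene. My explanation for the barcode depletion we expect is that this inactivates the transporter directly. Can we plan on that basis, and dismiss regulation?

The missing promoter and start codon are decisive. They very likely leave the transporter inactive, so plan on a double mutant. Regulation remains open, as the arithmetic shows.

A barcode reports the fitness of a whole genotype. Let T be transporter activity relative to the parent, and assume for illustration that fitness loss is L = s(1 − T), where s is the cost of having no transporter.

If a fraction r of activity requires the regulator, a clean deletion gives T = 1 − r, so L = sr.

For your deletion, take T = 0. This step is assumed from the missing DNA, without a measurement. Then L = s for every r, so no sequencing depth can recover r. Indeed, at E. coli yqhC and yqhD, where such an overlap is known, the regulation is real.

Recovering r therefore requires mapping each deletion and using one that spares the target. Report yours as a combined disruption. Build a deletion inside the regulator that preserves the intergenic region, sequence its junctions, and judge regulation by competing it against the parent, the original mutant, a transporter knockout and a same-cassette control.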